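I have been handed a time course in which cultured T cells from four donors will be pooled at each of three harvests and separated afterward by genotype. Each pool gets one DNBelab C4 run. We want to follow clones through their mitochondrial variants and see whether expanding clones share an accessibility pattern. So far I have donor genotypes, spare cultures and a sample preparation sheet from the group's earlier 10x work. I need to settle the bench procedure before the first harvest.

I need whole cells, because isolating nuclei would throw away most of the mitochondrial DNA. That makes fixation my biggest decision. The old sheet calls for formaldehyde, but on C4 I should expect a severalfold smaller mitochondrial share with it than with cold methanol, along with weaker enrichment at transcription start sites. The suspected reason is that crosslinked protein hinders PCR after encapsulation. Pooling donors changes none of that chemistry, and a poorly covered clone could appear to vanish between harvests.

I will therefore use methanol throughout, keeping all spins to 5 minutes at 4°C.

First, I will hold washed cells in 1 mL of prechilled absolute methanol on ice for 10 minutes. I will spin at 300 × g, gently take them up in 1 mL of cold PBS, and repeat the spin. Next come 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, with no digitonin or Tween-20. I will add 1 mL of the detergent-free version at pH 7.4, spin at 400 × g, and do two further washes. Finally, I will suspend the cells in PBS with 1% BSA and count them with DAPI for tagmentation.

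Support for this choice is limited, so my spare cultures will go toward checking both fixatives against ordinary nuclei at matched depth. Leakage matters in a pool, so I also want a human–mouse control showing less than 1% mitochondrial contamination and around 2% mixed droplets.

I will mask nuclear copies of mitochondrial DNA before alignment. To get mapped pairs per cell, I will multiply target depth by 16,569 bases and divide by the product of mitochondrial fraction, usable bases per pair and nonduplicate fraction. Each cell must still yield several thousand unique nuclear fragments, and very rare variants will need a sensitive independent assay.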